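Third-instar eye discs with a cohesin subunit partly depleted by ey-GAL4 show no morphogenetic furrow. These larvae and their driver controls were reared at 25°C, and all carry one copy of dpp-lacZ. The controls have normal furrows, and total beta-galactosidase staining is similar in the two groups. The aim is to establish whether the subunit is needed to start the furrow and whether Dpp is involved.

Suppose a furrow forms when tissue capacity exceeds a threshold. Healthy discs have margin M, knockdown removes k, and the reporter removes r. Each loss can be smaller than M while k + r exceeds it. Thus dpp-lacZ can spare controls yet make poor progression resemble failed initiation, even with matching staining.

Since r is unknown, raise control and knockdown siblings with and without dpp-lacZ, and score furrows and Elav. Unequal knockdown effects identify the reporter chromosome as a modifier. Assess phospho-Mad and initiation in reporter-free discs, where posterior medial photoreceptors show that the furrow started.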